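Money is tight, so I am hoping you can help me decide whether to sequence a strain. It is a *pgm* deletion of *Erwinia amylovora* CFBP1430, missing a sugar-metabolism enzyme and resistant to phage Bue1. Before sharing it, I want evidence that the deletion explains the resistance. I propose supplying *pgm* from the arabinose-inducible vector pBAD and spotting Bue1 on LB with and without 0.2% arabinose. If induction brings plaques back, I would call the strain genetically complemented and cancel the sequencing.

First put empty pBAD into the mutant and test it on those same plates, with and without arabinose. On LB, 0.2% arabinose restores Bue1 infection of the CFBP1430 *pgm* mutant even though the gene is absent. Plaques after induction therefore would not show that your replacement gene did anything.

Spot Bue1 dilutions on the empty-vector mutant, the complemented mutant and wild type, keeping the medium and sugar stock identical. Wild type only confirms that the phage works. Your evidence is a higher titer on the induced complemented strain than on the induced empty vector, or rescue without arabinose that the empty vector lacks. If you get neither, the question stays open, and a native promoter or non-sugar inducer is the first thing to try.

*Does anybody know why a sugar would let the phage back in?*

No, how it happens hasn't been worked out. The comparison is valid regardless, because the strains share the sugar and differ in the gene. Keep the sequencing booked until you see rescue attributable to *pgm*.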